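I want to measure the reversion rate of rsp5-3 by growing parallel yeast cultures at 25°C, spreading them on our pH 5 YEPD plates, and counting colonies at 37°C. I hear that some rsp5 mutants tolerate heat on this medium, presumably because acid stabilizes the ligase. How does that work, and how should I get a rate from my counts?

Medium buffered to pH 5 does let rsp5-1 grow at 37°C, but the reason is unsettled, and stabilization is only a guess. Should rsp5-3 respond similarly, you would count unreverted cells as revertants and inflate the rate.

Spot ten-fold dilutions of rsp5-3 and wild type on your plates and on unbuffered YEPD, and incubate at 25°C and 37°C for at least three days. Mutant growth at 37°C only on your plates means that the medium is suppressing it. In that case, select revertants on unbuffered YEPD and calculate the rate from those counts.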